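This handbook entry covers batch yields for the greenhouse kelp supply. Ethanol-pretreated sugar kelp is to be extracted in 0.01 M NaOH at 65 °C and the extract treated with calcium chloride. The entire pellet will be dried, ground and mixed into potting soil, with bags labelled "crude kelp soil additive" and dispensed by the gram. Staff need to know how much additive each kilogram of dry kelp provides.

Weigh the whole dried pellet and use that mass for the product yield. Trouble arises when this weight is called alginate, since such pellets measure low in mannuronic acid, hold more fucose and leave some alginate in solution. That claim would call for washing and sugar analysis. Here the entire pellet is the product, and the label makes no statement about alginate.

1. Record the kelp's dry mass, so that variable moisture does not distort comparisons between batches.
2. Mix the extract with an equal volume of 2% w/v CaCl₂, hold it overnight at 4 °C and centrifuge. Fixed conditions keep batches comparable.
3. Collect all of the pellet in a tared dish, because everything in it goes into the bag.
4. Dry it to constant mass, so that leftover water is not counted.
5. Divide the pellet mass in grams by the dry kelp mass in kilograms, which gives the figure needed for planning supplies.
6. Log the result as grams of crude soil additive per kilogram of dry kelp, and send the batch for grinding without sugar analysis.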